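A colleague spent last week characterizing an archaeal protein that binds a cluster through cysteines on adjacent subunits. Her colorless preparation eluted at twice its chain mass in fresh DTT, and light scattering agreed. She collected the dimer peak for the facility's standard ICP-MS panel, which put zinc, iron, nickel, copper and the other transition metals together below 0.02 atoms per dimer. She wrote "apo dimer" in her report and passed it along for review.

Her assignment is sound. An as-purified size misleads when a stray metal, often invisible by absorbance, links the cysteines that would otherwise share a cluster. That possibility calls for strong chelation, a ligand mutant and cluster add-back before naming the apo state. Such bridging requires about one metal per dimer, however, and her dimer fraction itself contains almost none. Fresh reductant also excludes a disulfide link. There is nothing for a chelator to remove, so she should report an apo dimer under these conditions and continue to cluster loading.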